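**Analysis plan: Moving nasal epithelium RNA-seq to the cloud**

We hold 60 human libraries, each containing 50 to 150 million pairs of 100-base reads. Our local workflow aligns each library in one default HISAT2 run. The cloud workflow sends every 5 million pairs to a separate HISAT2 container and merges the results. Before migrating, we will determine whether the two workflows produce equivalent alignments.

The natural first check is to compare overall alignment rates, but these can agree within 0.1 percentage point while reads change category. Each container learns its own splice sites and apparently misses some alternative placements, making multimapped reads look unique.

We will therefore align one representative library unsplit and with 10 and 30 independent processes, covering our range. For unique reads and secondary alignments, we will calculate 100 × (merged − unsplit) / unsplit. We will also match unique reads by name and mate, count changes of chromosome or position, and compare mismatch rates.

We expect unique reads to rise by around 1–2% and secondary alignments to fall by around 10%, and we will not interpret this as greater accuracy. These expectations rest on little evidence and may vary with depth, read length and annotation. Reversed or much larger shifts will be investigated.

For production, we will replace the fixed chunk size with the same small number of multithreaded processes for every library.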